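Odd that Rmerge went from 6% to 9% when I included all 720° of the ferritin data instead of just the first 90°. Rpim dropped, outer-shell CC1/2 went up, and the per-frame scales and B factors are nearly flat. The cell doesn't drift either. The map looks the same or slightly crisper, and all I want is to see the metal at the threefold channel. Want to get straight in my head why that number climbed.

Nothing here says the data got worse, and I should keep all 720°. Rmerge measures the scatter of individual observations, whereas my map uses their average. Rpim and CC1/2 describe that average, and both improved.

The textbook reason for the climb is that Rmerge is biased low at small multiplicity, by the square root of (n-1)/n, which Rmeas corrects. That could explain 6% becoming 9% if I had started with about two observations per reflection. But if my ferritin is the usual F432 form, 90° already gives a multiplicity near 20, and the bias would only take me to about 6.2%.

So most of the rise is probably real, modest extra scatter. Full turns sample more absorption paths and different parts of the crystal, and scaling removes those differences imperfectly. Eight times the dose can also alter individual intensities while the overall scales, B factors and cell barely move. Eightfold multiplicity buys up to a 2.8-fold gain in precision, which comfortably outweighs 1.5 times the scatter. The other simple possibility is that processing chose a higher resolution cutoff for the full set, adding weak reflections that inflate Rmerge.

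To settle it, I can compare Rmeas at the same resolution limits. If it is unchanged, the rise was just bookkeeping. If it is higher, I'll plot Rmerge against frame, where a pattern repeating each turn points to geometry. A rising Rd plot, which shows disagreement against separation in frame number, points to damage. Only if the metal site weakens in the second 360° compared with the first would I trim the late frames.

For the metal, I'll keep Friedel mates separate and calculate an anomalous difference map, which is where this multiplicity pays off. Noise tends to pile up on symmetry axes, so I want a peak above about 5 sigma with sensible ligand distances. If the ion sits exactly on the threefold, a fully occupied site gets an occupancy of one third in the model.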